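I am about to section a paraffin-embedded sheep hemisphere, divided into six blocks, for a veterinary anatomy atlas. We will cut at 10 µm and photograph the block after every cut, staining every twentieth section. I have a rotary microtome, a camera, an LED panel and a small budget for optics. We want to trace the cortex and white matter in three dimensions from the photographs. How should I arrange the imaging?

Spend most of your preparation on the lamp position, because you cannot photograph a face again once it is cut away. A camera looking straight on sees buried tissue through the wax. Capturing the mirror reflection at Brewster's angle isolates the surface, but shows mostly knife marks. You want the lamp slightly off that angle.

1. Calculate Brewster's angle as arctan(n), where n is the refractive index. For paraffin, this is about 57° from the surface normal.
2. With the block's long axis horizontal, put the camera and a broad, uniform light at that angle on opposite sides. Fit a telecentric lens and a polarizer passing the s-polarized reflection.
3. Trim until gray and white matter are both exposed. Leaving the camera and polarizer alone, raise the light a few degrees and aim it down at the block.
4. Photograph that face at several offsets. Move farther if stripes overwhelm the anatomy, and come back if submerged tissue appears. Choose the best contrast with negligible show-through, even though some stripes remain.
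5. Lock the lamp and identify cortex and white matter by anatomy. Their brightness order can flip as the light moves, so recheck thresholds after any adjustment.
6. Photograph a grid in the cutting plane and fit an affine transform to undo foreshortening. Collect the series, aligning frames only by translation along the microtome's travel.
7. Try removing stripes both by normalizing each column against its neighbors and by masking their Fourier band while sparing the center. Add median filtering and keep the cleaner version.
8. Inspect orthogonal views for smearing in depth, which suggests show-through, and compare boundaries with your stains.

The evidence for this lighting is qualitative and limited, and no universal offset is established, so rehearse on a spare piece of sheep brain.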